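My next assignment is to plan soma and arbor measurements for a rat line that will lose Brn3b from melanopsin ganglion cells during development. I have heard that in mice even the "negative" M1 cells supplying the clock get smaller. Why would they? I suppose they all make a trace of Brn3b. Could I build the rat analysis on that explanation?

I can rely on the mouse shrinkage, but my explanation is only a candidate. Weak expression might be enough to shape a cell while letting it survive the Brn3b-driven ablation that earned it its label. The evidence for that trace of mRNA is thin, though. The population could instead mix positive and truly negative cells, with changes arising in the positive ones or through other subtypes.

For rats, I can assume neither the effect nor its direction. What matters most is keeping these cells in the analysis, since skipping them would hide any change. I will label them from the suprachiasmatic nucleus, count them, and compare position-matched cells across genotypes. I will also score rhythm amplitude, daytime running and onset regularity.

For expression, I will hybridize control and knockout retinas side by side, verifying excision so that leftover transcript does not raise my background. If most labeled control cells clear that background, I will call them low-expressing and propose a deletion confined to them. A subset would mean treating them as possibly mixed. If none clear it, I will write "undetected" and follow up any phenotype by looking at younger retinas and neighboring subtypes.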